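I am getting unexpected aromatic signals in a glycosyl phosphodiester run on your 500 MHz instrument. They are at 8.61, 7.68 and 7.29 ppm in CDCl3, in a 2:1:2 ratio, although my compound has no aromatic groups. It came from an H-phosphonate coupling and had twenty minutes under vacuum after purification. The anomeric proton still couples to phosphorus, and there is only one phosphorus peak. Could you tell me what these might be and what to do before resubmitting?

Those signals are residual pyridine, presumably from the coupling or oxidation. Its usual shifts in CDCl3 are 8.62, 7.68 and 7.29 ppm in that ratio, and twenty minutes under vacuum is rarely enough to remove it from a gummy phosphate salt. The single phosphorus peak and retained anomeric coupling indicate that your linkage is intact.

Dissolve the sample in a few millilitres of toluene, with a little dichloromethane or methanol if needed, and evaporate with the bath at about 30 °C. Do this three times, then evaporate twice from dichloromethane to chase out the toluene. Leave it as a thin film under high vacuum overnight. If you then see signals at 7.1 to 7.3 ppm with a singlet at 2.36 ppm, that is toluene, and it needs further drying.

Your shifts match free pyridine, so this should be enough. A pyridinium counterion would appear further downfield and would not pump off readily. If the signals do persist, particularly near one equivalent, dissolve the sample in dichloromethane, wash with cold 0.5 M triethylammonium bicarbonate and dry it down again. For a water-soluble compound, freeze-dry from that buffer instead. Avoid the usual acid or copper sulfate washes, since glycosyl phosphates are acid sensitive and traces of copper broaden the spectrum.

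For resubmission, use about 5 to 10 mg in 0.6 mL of CDCl3 that has been passed through basic alumina to remove acid, and request both proton and phosphorus spectra. CD3OD is a good alternative if the lines are broad, as these salts tend to aggregate in chloroform. Reweigh the dried material first, because your current yield includes the pyridine.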